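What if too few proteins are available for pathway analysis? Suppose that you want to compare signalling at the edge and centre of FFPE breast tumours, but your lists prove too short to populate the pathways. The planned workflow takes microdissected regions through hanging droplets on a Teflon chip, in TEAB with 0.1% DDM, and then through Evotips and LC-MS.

Fix the droplet before loosening statistical thresholds, which cannot recover undetected proteins. Although DDM is meant to prevent losses, it lowers protein and peptide identifications in this workflow, even at 0.02%. Remove it from both buffer and enzyme, and use 25 mM TEAB for edge and centre alike.

Experience is mixed across labs, so verify the change within one batch, using at least five matched regions each at zero and 0.02% DDM, searched separately. Unless detergent adds pathway proteins beyond the replicate spread, collect the full dataset without it.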